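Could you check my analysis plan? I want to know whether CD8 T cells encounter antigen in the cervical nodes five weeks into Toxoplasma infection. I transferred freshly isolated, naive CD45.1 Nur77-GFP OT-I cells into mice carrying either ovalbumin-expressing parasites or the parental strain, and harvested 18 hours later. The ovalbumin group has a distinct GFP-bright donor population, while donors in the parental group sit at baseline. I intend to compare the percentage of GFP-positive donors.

Go ahead with GFP. The reporter can miss recognition when culture-expanded cells are read a week after transfer, and division-dye dilution should then decide the result. Your cells were naive and harvested at 18 hours, so they carry no signal from culture and have had little time to lose a new one. Your two infections also separate clearly.

Gate on CD45.1, set one GFP threshold using donors from parental-infected mice, and compare the percentage positive, with each mouse as a replicate. A reproducible increase supports recent antigen recognition.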